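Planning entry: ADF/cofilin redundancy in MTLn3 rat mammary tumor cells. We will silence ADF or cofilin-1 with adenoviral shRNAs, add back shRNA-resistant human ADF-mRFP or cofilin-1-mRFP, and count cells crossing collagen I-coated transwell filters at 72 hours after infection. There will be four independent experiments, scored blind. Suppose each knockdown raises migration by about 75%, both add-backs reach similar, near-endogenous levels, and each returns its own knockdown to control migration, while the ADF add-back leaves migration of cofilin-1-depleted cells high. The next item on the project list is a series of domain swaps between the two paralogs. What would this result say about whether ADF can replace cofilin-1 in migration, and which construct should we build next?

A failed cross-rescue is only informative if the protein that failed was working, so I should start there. What if ADF-mRFP works, but only partly? In ADF-depleted cells it acts alongside endogenous cofilin-1, so a weakened protein might be enough. In cofilin-1-depleted cells it must take over another job, which could demand more activity or different contacts. The mRFP is larger than ADF itself and could limit either. A partly hindered fusion would then rescue its own knockdown and fail the other, exactly as a true difference between paralogs would.

Do my other controls separate these readings? Similar expression matches the amount of protein without matching its activity. The cofilin-1 rescue argues against off-target silencing and shows that cofilin-1 can do its own job while tagged, but says nothing about what tagged ADF has lost. I cannot tell from these results whether the tag matters. Removing it takes one construct, whereas a whole series of tagged chimeras would inherit the doubt.

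The result would show that ADF-mRFP fails to replace cofilin-1, leaving native ADF untested. Before any swaps, I would build untagged, shRNA-resistant ADF and test it in cofilin-1-depleted cells beside the fusion, checking by immunoblot that their levels are comparable.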